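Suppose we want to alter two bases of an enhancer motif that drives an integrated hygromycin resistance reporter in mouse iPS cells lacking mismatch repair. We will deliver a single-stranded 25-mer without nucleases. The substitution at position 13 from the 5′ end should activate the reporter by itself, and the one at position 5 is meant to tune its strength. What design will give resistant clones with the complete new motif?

A resistant colony certifies position 13 alone. If N colonies arise per cell plated and a fraction f also carry position 5, the useful yield is N × f.

In repair-deficient mouse embryonic stem cells, f is about 0.1, because the oligo is cut internally, 3′ of the outer change. End caps therefore leave f nearly unchanged, even when a terminal acridine or locked nucleic acid (LNA) raises N. Phosphorothioates at linkages 5–6, 6–7 and 7–8, with an LNA at position 13, bring f to about 0.9. The same block between positions 8 and 11 gives about 0.5. Since N can fall as f rises, both terms need measuring.

Whether those values carry over to this enhancer in iPS cells is for a pilot to show. Transfect the LNA oligo with and without the three linkages, count colonies to get N, and sequence about 20 from each to get f. Keep the plain oligo if f is already high. Take the protected one if f rises clearly and N × f covers the clones required.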